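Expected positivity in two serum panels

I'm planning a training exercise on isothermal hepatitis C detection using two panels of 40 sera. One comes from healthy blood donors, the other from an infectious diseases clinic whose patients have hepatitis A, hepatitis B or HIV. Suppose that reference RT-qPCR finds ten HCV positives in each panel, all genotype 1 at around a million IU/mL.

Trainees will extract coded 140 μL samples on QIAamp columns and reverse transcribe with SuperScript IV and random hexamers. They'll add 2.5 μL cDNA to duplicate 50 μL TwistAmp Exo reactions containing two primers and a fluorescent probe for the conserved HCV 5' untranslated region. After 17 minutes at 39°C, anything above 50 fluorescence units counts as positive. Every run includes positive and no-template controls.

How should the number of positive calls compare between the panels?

Each positive serum supplies about 140,000 IU of HCV in 140 μL. Lysis inactivates RNases and releases the RNA, although some is lost in the flow-through or stays on the silica. Assuming a 60 μL eluate, with 10 μL used in a 20 μL reverse transcription, each 2.5 μL portion of cDNA represents roughly 3,000 IU before losses. The folded 5' untranslated region may be copied incompletely, but even 10% overall recovery leaves hundreds of templates. That should comfortably give a signal within 17 minutes, and these losses apply equally to both panels.

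The clinic sera also carry other viral nucleic acids through the column, and the hexamers will copy HAV and HIV RNA. Could these give false positives? Amplification at 39°C tolerates some mismatches, but fluorescence requires the long probe to form a duplex so that exonuclease III can cut it and separate fluorophore from quencher. An unrelated genome would need two suitably spaced primer sites with a probe site between them. HAV, HBV and HIV have no close counterpart to this HCV sequence, so even one such call is unlikely.

Foreign material could instead hide a positive by diverting recombinase and primers. That generally takes tens to hundreds of nanograms of DNA or more. Even HBV at a billion copies per mL contributes only about 0.01 ng per reaction, and serum contains little host DNA. The carrier RNA is the same in both panels, and the washes remove most serum inhibitors.

The two panels should therefore give the same result, about ten positive and thirty negative calls each, matching RT-qPCR. An isolated discrepancy would point first to a handling error or amplicon carryover, since the other infections are not expected to shift the count.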